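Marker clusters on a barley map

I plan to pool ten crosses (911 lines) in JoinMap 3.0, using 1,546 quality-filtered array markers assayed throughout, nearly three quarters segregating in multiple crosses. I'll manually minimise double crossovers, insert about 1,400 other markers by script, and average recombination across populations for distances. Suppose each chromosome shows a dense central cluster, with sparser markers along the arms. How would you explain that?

A genetic map spaces markers by how often crossovers separate them, so a long stretch of DNA that rarely recombines collapses into a few centimorgans. In barley, crossovers are concentrated towards the chromosome ends and are scarce across very large regions around the centromeres.

Could pooling produce the clusters by forcing a compromise order? It can misplace close neighbours, especially where few recombinants distinguish them. However, nearly three quarters of your framework markers segregate in multiple crosses, which ties the maps together well, and barley crosses generally share the same broad marker order and recombination pattern. Local swaps would shuffle markers within a cluster, but would not gather distant markers into the middle of all seven chromosomes.

The clusters are therefore best explained by suppressed pericentromeric recombination. Each marks the approximate centromeric region and represents a great deal of DNA in little genetic distance. Along the arms, frequent crossovers spread the markers out. Expect poor mapping resolution within the clusters, where apparently adjacent markers may lie many megabases apart.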